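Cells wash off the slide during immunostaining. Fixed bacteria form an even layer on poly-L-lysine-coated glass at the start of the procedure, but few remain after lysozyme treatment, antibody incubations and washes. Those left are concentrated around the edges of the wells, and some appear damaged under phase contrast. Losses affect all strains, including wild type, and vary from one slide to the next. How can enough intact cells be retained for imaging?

Overdigestion with lysozyme is the likeliest cause, given the damaged cells, with forceful washing stripping the weakened layer. Check one well by phase contrast after each step. Ghosts after lysozyme indicate digestion, whereas intact cells disappearing indicates shear or poor adhesion.

Try lysozyme at 0, 0.01, 0.1 and 1 mg/mL for five minutes in glucose, Tris and EDTA buffer, and keep the lowest dose that gives good staining. Wash by gentle immersion, without vacuum aspiration or detergent, and incubate in a humid chamber.

For consistent adhesion, freshly coat clean glass with 0.1% poly-L-lysine, rinse and dry. Wash fixative out of the cells, then let them settle for 20 minutes.

If losses persist, stain in suspension with gentle spins and mount on a 1% agarose pad.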